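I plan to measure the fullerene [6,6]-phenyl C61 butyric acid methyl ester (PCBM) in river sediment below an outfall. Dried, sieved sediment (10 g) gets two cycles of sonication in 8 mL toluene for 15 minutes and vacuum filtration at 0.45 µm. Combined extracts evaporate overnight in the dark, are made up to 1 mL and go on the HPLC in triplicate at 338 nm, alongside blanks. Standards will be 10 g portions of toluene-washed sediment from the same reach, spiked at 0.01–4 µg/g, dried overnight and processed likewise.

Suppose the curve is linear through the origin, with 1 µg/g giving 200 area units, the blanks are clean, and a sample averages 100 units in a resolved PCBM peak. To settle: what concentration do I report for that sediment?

The slope is 200 area units per µg/g, so 100 units corresponds to 0.50 µg/g, comfortably within the calibrated range.

Some PCBM will stay in the toluene that wets the sediment, and a little may be left on the filter or evaporation vessel. Does that call for a recovery correction? It would if the standards had escaped those losses, but they are spiked before extraction into the same mass of sediment from the same reach and go through every step. If recovery were, say, 70%, both the slope and the sample signal would be 70% of their ideal values, and the factor would cancel. Linearity through the origin also argues against a fixed loss that would penalise low concentrations. Correcting again would count the losses twice.

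The blanks leave nothing to subtract, and the calibration is already in µg per gram of sediment, so no volume or mass conversion is needed. I will report 0.50 µg PCBM per gram of dry, sieved sediment.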